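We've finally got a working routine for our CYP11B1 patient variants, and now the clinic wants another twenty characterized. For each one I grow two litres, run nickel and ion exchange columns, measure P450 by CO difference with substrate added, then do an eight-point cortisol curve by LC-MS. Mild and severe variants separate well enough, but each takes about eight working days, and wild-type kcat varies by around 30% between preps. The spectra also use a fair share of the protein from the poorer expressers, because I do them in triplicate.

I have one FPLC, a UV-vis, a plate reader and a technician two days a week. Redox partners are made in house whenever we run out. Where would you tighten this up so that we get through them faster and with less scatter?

I'd tackle enzyme quantitation and redox partner batches first, as they are the likeliest sources of scatter, then shrink the preps.

1. Dithionite only partly reduces CYP11B1 even with substrate, so CO readings run low and inflate kcat. Instead, read about 1 µM ferric enzyme with 400 µM deoxycorticosterone, using 96 per mM per cm at 393 nm. Calibrate once by pyridine hemochrome, and use that for variants that don't turn fully high spin. Requantify leftover wild-type preps to see whether the scatter shrinks.

   Keep one CO spectrum to flag P420, which the Soret also counts. Replacing substrate with 5 mM Cymal-5 here lets wild type reduce fully. Variants may not, so check absolute spectra for a leftover 392 nm peak. Keep Cymal-5 out of activity assays, since it may bind like substrate.

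2. Make enough adrenodoxin and reductase for the whole series and freeze single-use aliquots. Use fixed concentrations, with adrenodoxin near saturation.

3. Grow four to six variants together at 0.5 L, reserving two litres for poor expressers. Use parallel gravity nickel columns and desalt thoroughly, since imidazole inhibits. Drop ion exchange if wild type, one mild and one severe variant reproduce their earlier results.

4. Screen in duplicate at two substrate concentrations, one below Km and one saturating. Save full curves for borderline variants, unless the clinic needs Km for all.

5. Report activity relative to a wild type prepared alongside, and include a frozen reference aliquot to separate prep from assay variation.

With your technician handling cultures and columns, eight to ten weeks is a reasonable target.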